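Anyone mapping protein interactions in yeast would assume that if a fragment barely binds, a shorter one won't do better. Yet beta-spectrin lacking its first domain binds a partner feebly, and binds strongly once the next helix goes too. That helix probably covers the binding site.

My other reading was on virus-infected mice. Depleting either CD4 or CD8 T cells can lower survival, while depleting both leaves it near normal. Nobody knows why, though the remaining subset may cause damage when unchecked. Both times, the smaller loss is worse, apparently because of what stays behind.

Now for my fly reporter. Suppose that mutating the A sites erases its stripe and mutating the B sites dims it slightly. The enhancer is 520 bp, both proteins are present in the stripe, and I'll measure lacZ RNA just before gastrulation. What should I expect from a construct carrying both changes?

My instinct says blank, but the A mutant is another partial removal. Its intact B sites could be my leftover helix, or my unchecked T cells. If A ordinarily prevents B from repressing, the stripe should return in the double, and I'd have been wrong to call either an activator on this evidence. The slight dimming doesn't exclude that, since sites able to silence a stripe can look mildly helpful when mutated alone.

The analogies can't promise rescue, so both roles stay open. I'll stain the wild type, singles and double together against a co-stained reference. A double clearly above the A mutant means counter-repression, though A might also activate. A blank double leaves A a plausible activator, or the opponent of a repressor I haven't tested.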